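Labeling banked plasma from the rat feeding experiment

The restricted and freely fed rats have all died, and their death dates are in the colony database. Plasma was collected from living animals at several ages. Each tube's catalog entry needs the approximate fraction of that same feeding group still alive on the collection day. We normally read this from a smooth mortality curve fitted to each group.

1. Fit each group's Gompertz curve as usual. Independent cohorts are needed when slope and baseline are used to classify a diet, because their shares of the benefit can change between cohorts. These labels describe only the rats observed, so that variation never enters.
2. Overlay the Kaplan–Meier curve, and use it instead if the fit is poor, because labels must reflect actual survival.
3. Record S(t) = exp[−(a/b)(exp(bt) − 1)], with baseline a, slope b and time t since diet onset, because this gives the fraction still alive.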